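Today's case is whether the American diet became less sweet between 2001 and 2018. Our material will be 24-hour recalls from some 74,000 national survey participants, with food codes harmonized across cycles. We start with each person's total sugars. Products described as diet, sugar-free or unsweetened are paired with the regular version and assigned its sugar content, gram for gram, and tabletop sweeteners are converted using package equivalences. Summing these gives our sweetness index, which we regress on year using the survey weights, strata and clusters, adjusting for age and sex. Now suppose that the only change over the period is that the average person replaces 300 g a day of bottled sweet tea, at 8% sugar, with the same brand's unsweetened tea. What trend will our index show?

We can follow the tea through the calculation. At the start, 300 g of sweet tea at 8% sugar contributes 24 g a day to total sugars, and therefore to the index. At the end, the replacement contributes essentially no sugar. But it is described as unsweetened, so our rule pairs it with the regular version and assigns it 8% sugar. That puts the same 24 g straight back.

We might wonder whether diet products really taste as sweet as their regular counterparts. A mismatch could matter if their consumption changed, but here nobody switches to a product containing sweetener. The trouble is that we have grouped unsweetened products with diet ones. A diet tea replaces sugar with another source of sweetness, whereas an unsweetened tea simply leaves the sweetness out. Survey weights and adjustment for age and sex cannot repair this, because the error is already in each person's score.

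We should therefore assign sugar equivalents only to products that actually contain low-calorie sweeteners, checking the ingredients of those called sugar-free, and let unsweetened products keep their own sugar content. With that correction, we would see a decline of 24 g of sugar equivalents per person per day over the period, matching the fall in total sugars.

As defined, however, our index will show a flat trend, even though the diet has become less sweet.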